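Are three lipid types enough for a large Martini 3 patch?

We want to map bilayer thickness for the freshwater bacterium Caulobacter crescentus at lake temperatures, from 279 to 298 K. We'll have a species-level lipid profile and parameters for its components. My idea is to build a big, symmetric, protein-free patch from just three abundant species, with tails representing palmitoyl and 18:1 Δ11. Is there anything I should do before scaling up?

Test the composition in small patches first. Keeping only the abundant native chains can leave a simulated bacterial bilayer slightly too thick, including in Martini 3. The picture is mixed across labs, so find out directly whether it happens with your lipids. A bigger patch won't average away a composition bias.

Before running anything, work out what share of all tails in your profile is saturated, weighting each species by its abundance and counting every chain. Adjust your three lipids to reproduce that share, even if one has only unsaturated tails. Simply taking the top three can shift it considerably.

Next, simulate several independent patches of both the entire profile and your trio at 279 K. If area, thickness and tail order agree, scale up the trio.

If it is too ordered, you can trial 18:1 Δ9 in place of Δ11, but don't adopt that on the strength of CHARMM36 advice. In Martini 3 it can overcorrect, giving too much area and too little thickness and order. Unless the trial matches your reference, build the large patch from the entire profile.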